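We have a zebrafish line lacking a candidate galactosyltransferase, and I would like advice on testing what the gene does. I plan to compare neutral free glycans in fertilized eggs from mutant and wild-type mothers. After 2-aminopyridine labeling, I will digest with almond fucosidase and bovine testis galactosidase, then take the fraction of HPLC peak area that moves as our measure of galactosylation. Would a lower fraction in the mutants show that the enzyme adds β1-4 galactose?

Peak area moves only when an enzyme cuts, so your fraction measures digestibility. Egg glycans assigned a Galβ1-4Gal cap resist your galactosidase, and their α1-3 fucose resists your fucosidase. This has been noticed without being measured, and the cap's identity leans largely on composition and precedent. If your knockout removed caps, it could expose digestible antennae and make the mutants look more galactosylated.

Compare the genotypes by LC-MS composition first. Flag glycans with hexoses left over after allowing for the core and one galactose per antenna, and see whether those extras disappear in mutants.

Then challenge both enzymes with an authentic capped, fucosylated glycan, beside Galβ1-4GlcNAc and Lewis x controls. Try normal and tenfold doses, although more enzyme may not work. A flagged wild-type peak can stand in, but its failure to move shows nothing about absence. Count losses by MS, since a shift could come entirely from an uncapped antenna.

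If capped antennae survive, classify them as unresolved, and establish the affected linkage by methylation analysis or NMR before assigning the gene a function.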